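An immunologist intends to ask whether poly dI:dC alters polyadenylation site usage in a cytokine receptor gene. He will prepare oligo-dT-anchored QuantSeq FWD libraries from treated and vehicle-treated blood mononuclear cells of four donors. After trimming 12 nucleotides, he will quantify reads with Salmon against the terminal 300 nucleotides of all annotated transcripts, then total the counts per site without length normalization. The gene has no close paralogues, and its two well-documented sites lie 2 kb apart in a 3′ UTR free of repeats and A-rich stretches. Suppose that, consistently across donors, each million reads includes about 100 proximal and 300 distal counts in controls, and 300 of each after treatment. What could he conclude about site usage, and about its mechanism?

The first thing to consider is whether Salmon could assign reads to the wrong site without full alignment. That happens when targets share sequence, but these two 300-nucleotide windows are 2 kb apart, with no repeats or close paralogues. Reads may be ambiguous among transcripts ending at the same site, but totalling per site removes that ambiguity. Producing this shift would take a large, treatment-specific misassignment, for which there is no plausible source. Omitting length normalization is also right, because each molecule contributes an end tag regardless of its length.

Internal oligo-dT priming could mimic a proximal site, but both sites are well documented and the UTR lacks A-rich stretches, so that is unlikely to contribute much.

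The more consequential limit is that these counts measure steady-state RNA. Proximal counts triple while distal counts stay level, taking the total from 400 to 600 per million. A pure switch in cleavage at constant output would lower the distal counts, assuming similar isoform stabilities. The pattern could instead reflect increased transcription together with more proximal cleavage, selective stabilization of the short isoform, or induction with faster decay of the long one. In mixed mononuclear cells, it could also reflect induction in a subset that already favours the proximal site. Any of these could supply the whole effect, and unchanged counts per million do not establish unchanged copies per cell.

He could conclude that poly dI:dC shifts this gene's transcripts toward the proximal site, from 25% to 50% (distal usage falls from 0.75 to 0.50), through a roughly threefold rise in the short isoform's relative abundance. He could not yet conclude that cleavage site choice itself changed. To establish the mechanism, he would need 3′-end measurements of newly made RNA and isoform half-lives, ideally by metabolic labelling in a sorted cell population.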